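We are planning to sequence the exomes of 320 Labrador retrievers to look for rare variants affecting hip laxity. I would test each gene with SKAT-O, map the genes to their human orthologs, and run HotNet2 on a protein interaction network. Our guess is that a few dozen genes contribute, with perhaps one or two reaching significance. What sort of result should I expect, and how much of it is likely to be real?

The usual approach is to heat only the significant genes, but HotNet2 needs at least 20, so one or two would give you no result. In simulated human rare-variant exomes, an FDR < 0.05 cutoff sacrifices sensitivity even when it runs. Taking the top 50 or 100 drives the causal share of reported genes below half, and cutting at a local FDR inflection is erratic.

With the recipe below, that share runs from about half for a couple of hundred subjects to about 90% for four times as many. Those figures apply to simulated traits with 10–50 causal genes, mostly clustered in iRefIndex, at an ideal edge threshold, so they are optimistic and the cutoff needs checking in dogs. Hope for a cleaner candidate list than SKAT-O's ranking, without counting on finding more causal genes.

1. Calculate FDR values from your SKAT-O results and select the mapped genes below 0.5.
2. If fewer than 20 qualify, as is likely, use the 20 smallest p-values.
3. Set each selected gene's heat to −log p and every other gene's to zero.
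4. Decide on one rule for the edge threshold, δ, and run HotNet2 with it.
5. Under the same rule, run the top 20, top 50 and top 100.
6. Repeat the longer runs several times, leaving the top 20 untouched but transferring each remaining score to a random gene with a similar number of network partners.
7. Count how often the original lower-ranked genes are reported, and how often their substitutes are.

If the originals are reported clearly more often, 20 is probably too few, and you should extend the list. If the rates are similar, treat the additions as noise and take your candidates from step 4.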